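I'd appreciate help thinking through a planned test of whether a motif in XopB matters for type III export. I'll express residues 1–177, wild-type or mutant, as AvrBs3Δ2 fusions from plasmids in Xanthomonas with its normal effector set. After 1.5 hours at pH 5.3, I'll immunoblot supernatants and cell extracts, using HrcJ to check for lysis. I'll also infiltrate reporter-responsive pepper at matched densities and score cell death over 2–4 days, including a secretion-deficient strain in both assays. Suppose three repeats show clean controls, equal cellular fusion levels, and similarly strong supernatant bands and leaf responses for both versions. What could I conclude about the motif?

The obvious reading is that the motif is dispensable for export of this fusion. Equal cellular levels and similar supernatant bands indicate comparable secretion, while the pepper response shows delivery into plant cells. The HrcJ and secretion-deficient controls argue against lysis or another route out.

Could plasmid-expressed fusions be clogging the apparatus? That would matter if the mutant signal had fallen, because you would need to distinguish poor recognition of the cargo from a general export block. Here, both versions give strong signals in both assays, so the machinery is evidently working. To hide a real requirement, jamming would have to hold the wild type down to the level of a badly exported mutant, which would leave both weak.

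The straightforward reading therefore holds. The residues you mutated are not required for type III secretion or translocation of the XopB 1–177 fusion under these conditions, even with the other effectors present. Blots and cell death scores could miss a modest change in efficiency, but an essential role would have been apparent.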